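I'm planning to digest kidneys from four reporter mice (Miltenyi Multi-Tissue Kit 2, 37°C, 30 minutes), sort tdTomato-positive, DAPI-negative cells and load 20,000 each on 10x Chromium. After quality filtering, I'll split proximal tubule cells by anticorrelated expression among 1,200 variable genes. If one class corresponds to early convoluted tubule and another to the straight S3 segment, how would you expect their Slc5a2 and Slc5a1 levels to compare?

I'd expect opposite gradients. Slc5a2 encodes SGLT2, the high-capacity, lower-affinity transporter that recovers most filtered glucose early in the proximal tubule. Slc5a1 encodes SGLT1, which uses two sodium ions per glucose and recovers what remains further downstream. The early convoluted class should therefore be rich in Slc5a2, and the S3 class should favour Slc5a1.

What could blur that? The warm digestion is the first thing I'd think about, because 30 minutes at 37°C induces Fos, Jun and heat-shock genes, and fragile proximal tubule cells release RNA into the suspension. But both classes pass through the same digest, and to erase the contrast it would have to remove or swap established segment transcripts within that short time. A stress response adds its own signature while largely leaving those identities readable. Ambient RNA, along with doublets from loading 20,000 cells, could put a few Slc5a2 counts into S3 cells. That would narrow the difference a little without reversing it. Provided that your classes correspond to the segments as you suppose, none of this changes the prediction.

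The two genes probably won't look equally striking, though. Slc5a2 is sharply concentrated in the early tubule, whereas Slc5a1 is often detected at modest levels and extends into S2. Many individual cells will have zero counts for either gene simply through sampling. I'd sum the counts by class within each mouse and compare normalised expression across the four pairs, alongside the fraction of cells expressing each gene.

The straightforward expectation holds. Slc5a2 should be much higher in the early convoluted class and close to background in S3, while Slc5a1 should be higher in S3 and low in the early class.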